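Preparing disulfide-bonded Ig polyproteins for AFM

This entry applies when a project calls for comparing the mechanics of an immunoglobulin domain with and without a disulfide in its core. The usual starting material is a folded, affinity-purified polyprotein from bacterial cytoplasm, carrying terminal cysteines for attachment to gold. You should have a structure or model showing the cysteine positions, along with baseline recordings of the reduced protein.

1. Remove reductants and chelators, which interfere with copper-catalyzed oxidation. Reserve an untreated control.
2. **Incubate overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide.** Without copper, core cysteines can remain largely reduced for days. Compare 4 °C with room temperature, since experience is limited to a few titin constructs.
3. Treat with 20 mM TCEP for 30–60 minutes on ice. Accessible disulfides reopen, restoring the attachment thiols, while well-buried ones persist.
4. Remove the reagents by size exclusion in 10 mM HEPES (pH 7.2), 150 mM NaCl and 1 mM EDTA.
5. Check intact mass and aggregation, because this chemistry can harm side chains.
6. Calculate the expected steps so that you can assign pairings. Each enclosed residue removes roughly 0.4 nm of contour length, which you must convert to extension at your force.
7. Report shortened unfolding steps as a fraction of all unfolding steps, alongside the control. To avoid miscounting, ignore delayed rearrangement steps (about 4 or 17 nm in titin) and apply enough force and time to unfold reduced domains.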